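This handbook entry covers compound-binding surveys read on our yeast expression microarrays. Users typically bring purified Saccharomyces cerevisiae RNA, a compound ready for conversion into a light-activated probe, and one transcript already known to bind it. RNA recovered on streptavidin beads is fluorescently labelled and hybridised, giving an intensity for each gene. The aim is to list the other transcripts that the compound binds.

1. Order a diazirine probe bearing a small alkyne. Preattached desthiobiotin or its linker can contact unrelated RNA and become crosslinked there, brightening spots across the array until true binders are lost.
2. Order the same construct without the compound, because its signal defines background.
3. Incubate each with refolded RNA for 30 minutes, irradiate for 15 minutes at 365 nm, and precipitate. The tag must be absent throughout this step.
4. Couple desthiobiotin azide (0.1 mM) using CuSO₄ (0.5 mM), THPTA (2.5 mM) and ascorbate (5 mM) for one hour at 37 °C. Budget for roughly 50% loss, since selectivity matters more than yield.
5. Precipitate, denature, capture, wash stringently and elute, so that recovery depends on covalent attachment.
6. Verify by RT-qPCR that the known binder is enriched over two unrelated transcripts and that free compound reduces it alone. Competition of the binder by itself cannot exclude heavy background. Support for this protocol comes from one bacterial system and does not include arrays, so never skip this check.
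7. Hybridise triplicates and score them against the compound-free construct, which reveals ligand-dependent capture.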